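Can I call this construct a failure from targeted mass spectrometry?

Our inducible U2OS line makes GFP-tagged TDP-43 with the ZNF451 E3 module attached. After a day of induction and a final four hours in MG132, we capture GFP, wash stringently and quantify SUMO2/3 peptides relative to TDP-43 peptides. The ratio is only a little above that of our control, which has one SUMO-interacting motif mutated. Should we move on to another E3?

Best answer: Calling it a failure now could discard a working construct, because your design may lower the sample and raise the control. MG132 can suppress modification by the fused module. The likely, though unproven, reason is that other proteins hold on to SUMO2/3 and the free supply shrinks. A mass spectrometer cannot recover conjugates that the cells never made. Meanwhile, a module with just one motif mutated can stay active in cells.

Repeat the induction with no proteasome inhibitor, and use a control mutated in both motifs. Put 20 mM N-ethylmaleimide in the lysis buffer, allowing for its cysteine adduct when choosing peptides. Calculate the same peptide ratio, and confirm that four hours of 5 µM ML792 brings it toward background.

Experience with MG132 differs among groups, and targets degraded through SUMO may accumulate with it. Keep one treated arm to find out how yours responds, measuring total fusion and free SUMO2/3 as well. With TDP-43, be sure to inspect the pellet, since insoluble conjugates would also lower your ratio.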